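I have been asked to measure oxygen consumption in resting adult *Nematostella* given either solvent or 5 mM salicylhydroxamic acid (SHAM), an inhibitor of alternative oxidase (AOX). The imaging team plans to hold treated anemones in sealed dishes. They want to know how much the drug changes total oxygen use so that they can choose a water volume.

SHAM can double or triple consumption in unstressed anemones of this species, though labs' results vary, so I need to check ours. Such a rise wrecks the subtraction when the difference is called AOX's share. But the team wants only the drug's net effect. I am assigning nothing to a pathway, and any stimulation belongs in the answer.

The ordinary comparison is therefore right. I will match solvent, pH and duration, subtract animal-free blanks, and send them both rates along with the signed difference, SHAM minus solvent.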